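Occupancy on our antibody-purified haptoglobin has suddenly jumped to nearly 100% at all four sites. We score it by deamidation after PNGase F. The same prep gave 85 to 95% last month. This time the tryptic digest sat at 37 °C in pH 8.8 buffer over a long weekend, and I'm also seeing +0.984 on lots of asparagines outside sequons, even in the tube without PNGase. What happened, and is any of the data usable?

The long, warm, alkaline digest almost certainly caused chemical deamidation. This adds the same 0.984 Da as PNGase F, so unoccupied sites get scored as occupied. Your control without enzyme confirms that background.

Don't report these occupancy values. Protein identification and sequence coverage are still usable, and last month's figures stand if their controls were clean. Intact glycopeptides in the untreated tube can also show which sites carry glycans. You could estimate the false signal from deamidated, nonglycosylated sequon peptides in that tube, but I wouldn't trust the correction to distinguish 90% from 100%.

Repeat from undigested protein:

1. Digest with trypsin at about 1:20 to 1:50 for four hours at 37 °C, at pH 7 to 7.5.

2. Inactivate the trypsin, split the sample, and incubate with or without PNGase F for two to three hours near pH 7.5. Check that the glycopeptides have disappeared.

3. Acidify immediately, then run or freeze. Confirm that deamidation is low at each sequon in the control, and correct for what remains.

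If background persists, dry the peptides and run PNGase F in oxygen-18 water. Enzymatic release then adds 2.988 Da, distinguishing it from earlier deamidation. Trypsin must be fully inactive, or it will label the peptide C termini too.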